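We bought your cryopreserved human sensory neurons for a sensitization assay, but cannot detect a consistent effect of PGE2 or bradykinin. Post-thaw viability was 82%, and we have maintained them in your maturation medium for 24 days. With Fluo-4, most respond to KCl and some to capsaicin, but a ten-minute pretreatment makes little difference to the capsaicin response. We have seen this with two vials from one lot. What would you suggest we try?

The likeliest explanation is that the capsaicin challenge is masking sensitization, through either a near-maximal dose or desensitization on repeat application. Your viability and KCl responses suggest healthy cells. We suggest the following, in order:

1. Run a capsaicin curve from 10 nM to 3 µM, then challenge at about the EC20. Compare separate pretreated and vehicle wells, giving each one challenge and finishing with KCl. Score both amplitude and the percentage responding per cell, as well averages can hide a small responsive population.

2. Use fresh aliquots of PGE2 (1 to 10 µM) and bradykinin (100 nM to 1 µM), ideally at 37°C, and keep them present during the challenge. Try two minutes for bradykinin, whose effect can fade, and record its addition, since a calcium transient indicates functional receptors.

3. Include 10 µM forskolin and 100 nM PMA as separate positive controls. If these sensitize but the mediators do not, receptor expression is probably limiting. If neither works, suspect low TRPV1 or already sensitized cells, and try 24 hours without NGF, if present.

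4. If responses remain weak, culture to five or six weeks and check TRPV1, PTGER4 and BDKRB2 by qPCR.

Should that fail, please send us the lot number and traces so we can investigate and discuss comparing another lot. Increased firing on a multielectrode array is also a useful readout that does not depend on TRPV1.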